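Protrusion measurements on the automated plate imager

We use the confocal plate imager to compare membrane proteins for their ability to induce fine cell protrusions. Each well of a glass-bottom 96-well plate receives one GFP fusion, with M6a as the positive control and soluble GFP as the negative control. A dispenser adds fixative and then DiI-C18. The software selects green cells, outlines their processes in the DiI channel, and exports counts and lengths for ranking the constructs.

A ranking taken straight from this export could place a strong inducer among the negatives. DiI can fill induced tubules poorly, so the wells with the most tubules can lose the most counts and length despite uniform dispensing.

1. Segment the GFP channel, because the protein's tag is the reference for tubule extent. Replace soluble GFP with a GFP-tagged surface protein that induces no tubules, since thin tubules contain little cytoplasm.
2. If the software requires a common stain, use red tags throughout and NBD-C6-sphingomyelin, which reaches tips better but overlaps GFP. Fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.
3. Validate that stain by tracing identical cells independently in each channel. Divide stain count by tag count, and stained length by tagged length for matched tubules, especially the longest. If either ratio falls below one by more than repeat-tracing error, change labels or optimize and retest. Extra dye may not help.
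4. Image positive and negative wells in the tag channel before and after fixation. If counts or lengths drop, run the plate live with fast, gentle exposures. Fixative can shorten protrusions or remove about half, and step 3 cannot reveal this because both channels lose them.
5. Set a length threshold beforehand, such as 5 µm, and start with about 30 cells per construct. Retain all lengths, and list detached fragments separately so they do not inflate counts.
6. Compare quickly repeated frames, because fixed tubules can tremble. Add antibodies only after fixation, because they can collapse live tubules. Report hits as protrusions, since many may be retraction fibers.

The dye evidence is qualitative and limited to one protein, so let step 3 decide for each construct.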